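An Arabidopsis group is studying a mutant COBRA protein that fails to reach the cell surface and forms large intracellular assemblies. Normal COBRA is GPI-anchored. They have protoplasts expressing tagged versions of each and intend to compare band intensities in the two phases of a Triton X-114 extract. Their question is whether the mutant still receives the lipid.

A quick reading would count every aqueous molecule as lacking an anchor. Yet partitioning depends on lipid that detergent can reach. The aqueous band can thus contain both unanchored protein and anchored protein whose lipid is buried. To expose the latter, denaturation must precede the first separation.

Prepare PBS, pH 7.4, containing either 2% Triton X-114 (A) or 0.1% (B). Extract the protoplasts in 400 µL of A for 30 minutes on ice, then clarify for 2 minutes at 16,000 × g and 4°C. Set aside a native comparison. Per reaction, hold 120 µL extract with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature, giving 3 M.

Adding 150 µL of A and 1,000 µL of B gives 3 M × 240/1,390, or about 0.5 M. The anchor-cleaving enzyme PIPLC can still fail at that level. However, exposed anchors concentrate in detergent while guanidine does not. Warm for 10 minutes at 37°C, centrifuge unchilled for 10 minutes at 21,000 × g, and remove the aqueous phase completely. Adding 550 µL of B to the roughly 50 µL left gives 0.5 M × 50/600, or about 0.04 M. Chill until clear.

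Since transmembrane segments also favor detergent, proof requires cleavage. Incubate paired reactions with and without 8 U PIPLC for 2.5 hours at room temperature and separate as before. Supplement each phase with 30 µg BSA, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot matching proportions.

Cleaved protein sticks poorly to PVDF, so rely on the decline in detergent signal, with slightly slower migration as support. If an endogenous anchored protein also stays put, wash once more and check the enzyme.

Lipid burial is an inference, and these conditions come from limited work outside plants. Compare native with denatured partitioning to check for masking, and treat the outcome as qualitative.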